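Finding a fertile maize plant without your candidate fertility mutation seems to prove the candidate wrong. It may be right nonetheless. In male-sterile lines, only restored pollen functions, so crosses strongly favour new restoring mutations in other genes. A rule permitting no exceptions can eliminate the very gene being sought.

More generally, a true case need not display every expected sign, and making one sign mandatory loses those that lack it.

Exercise.

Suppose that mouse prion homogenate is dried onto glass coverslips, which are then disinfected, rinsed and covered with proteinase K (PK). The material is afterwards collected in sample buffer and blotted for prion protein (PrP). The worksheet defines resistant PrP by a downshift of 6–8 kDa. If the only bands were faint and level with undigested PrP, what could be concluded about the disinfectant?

Solution. The worksheet gives band position the veto that one fertile plant held over the gene. Protein digested on a surface may be a true case without the expected sign. On steel, resistant PrP can persist as weaker, unshifted bands, and glass might act similarly. Declaring success could therefore approve an ineffective disinfectant. Incomplete digestion of normal PrP is also possible, so nothing can yet be concluded.

As with the maize, test the exception, here by a control rather than a cross. Put uninfected coverslips through identical steps, with and without PK, and check that free infected homogenate shifts normally. Uninfected coverslips must show substantial PrP without enzyme and none with it, so titrate PK until they clear. If infected coverslips still give bands, conclude that resistant PrP survived disinfection, although it never shifted.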